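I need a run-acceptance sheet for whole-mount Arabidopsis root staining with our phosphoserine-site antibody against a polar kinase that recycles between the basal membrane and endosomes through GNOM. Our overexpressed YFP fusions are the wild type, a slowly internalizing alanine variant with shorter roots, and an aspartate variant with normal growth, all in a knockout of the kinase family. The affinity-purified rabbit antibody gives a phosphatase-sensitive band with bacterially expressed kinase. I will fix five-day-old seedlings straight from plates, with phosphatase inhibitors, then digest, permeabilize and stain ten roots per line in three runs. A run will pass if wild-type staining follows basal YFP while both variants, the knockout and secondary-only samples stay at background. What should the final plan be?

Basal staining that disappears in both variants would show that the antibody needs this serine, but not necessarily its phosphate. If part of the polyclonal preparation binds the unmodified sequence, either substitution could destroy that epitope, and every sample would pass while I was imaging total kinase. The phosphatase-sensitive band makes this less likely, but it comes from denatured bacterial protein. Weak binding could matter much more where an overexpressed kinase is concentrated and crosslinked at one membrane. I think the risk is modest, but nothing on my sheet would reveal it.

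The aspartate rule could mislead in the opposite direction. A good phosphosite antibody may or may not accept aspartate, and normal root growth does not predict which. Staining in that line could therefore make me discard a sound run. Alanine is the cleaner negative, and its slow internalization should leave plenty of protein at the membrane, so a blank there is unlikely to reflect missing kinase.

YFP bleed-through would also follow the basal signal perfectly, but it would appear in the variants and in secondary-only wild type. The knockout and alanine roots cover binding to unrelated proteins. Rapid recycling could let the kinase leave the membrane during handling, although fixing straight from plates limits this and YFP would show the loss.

Before testing whether a basal signal is specific, I should ask whether a good antibody must give one at all. YFP shows all the kinase, whereas the antibody should show only the phosphorylated fraction. Slow internalization of the alanine variant suggests that phosphorylation accompanies departure from the membrane, so that fraction could be brief and mostly internal. Untreated wild type might then be blank in a sound run. Since recycling needs GNOM, brefeldin A should trap internalized kinase where I have a better chance of seeing it.

I will treat every line with brefeldin A or solvent for 30 minutes, at a dose that moves wild-type YFP inward. A run will pass when treated wild type gains staining over internal YFP while matched alanine, knockout and secondary-only roots stay at background. I will confirm once that lambda phosphatase removes this signal. I will also blot the aspartate protein and, if it is recognized, try that line as a detection control. Neither blank wild-type membranes nor aspartate staining will fail a run.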